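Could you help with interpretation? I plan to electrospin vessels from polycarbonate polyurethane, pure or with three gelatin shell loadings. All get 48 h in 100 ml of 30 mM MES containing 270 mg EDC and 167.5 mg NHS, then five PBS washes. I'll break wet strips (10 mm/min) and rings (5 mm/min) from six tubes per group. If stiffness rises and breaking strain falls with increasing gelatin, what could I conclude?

Your comparison depends on the pure polyurethane being a fair baseline, so the first thing to consider is whether the 48 h soak changes it. Your amounts give roughly 14 mM EDC, assuming the hydrochloride, and 15 mM NHS. These couple carboxyl groups to amines, and ordinary polycarbonate polyurethane has very few of either. It also resists hydrolysis in mild aqueous buffer for far longer than two days. Some water uptake or fibre relaxation is possible, but every group gets the same soak and is tested wet, so this is very unlikely to create a trend with gelatin loading.

Gelatin could also change wall thickness and fibre architecture. Thickness is handled by calculating stress from wet dimensions. Bonding at fibre junctions could contribute substantially, because cross-linked shells restrict the sliding and realignment that let an electrospun mat stretch. That is part of how gelatin acts on the scaffold, though, so it limits only claims about the stiffness of individual fibres.

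If you see that trend, you can conclude that increasing the cross-linked gelatin shell loading makes these vessels stiffer and less extensible when wet, most likely by constraining the elastic polyurethane network. Report strips, if cut lengthwise, as the axial response and rings as the circumferential response. Compare loadings within each test, since the geometries and speeds differ. Agreement between the two would show that the effect holds in both directions.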